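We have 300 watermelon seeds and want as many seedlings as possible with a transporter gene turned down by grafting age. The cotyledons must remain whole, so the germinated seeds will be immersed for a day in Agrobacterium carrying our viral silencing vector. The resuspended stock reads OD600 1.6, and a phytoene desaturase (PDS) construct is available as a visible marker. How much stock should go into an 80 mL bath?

Begin with what produces a usable plant. A seed must survive treatment and then become silenced, so at density d:

Yield(d) = fraction surviving in usable condition × fraction of those silenced.

Too few bacteria limit delivery. If delivery were all that mattered, the leaf-infiltration standard of 1.0 would be sensible. Over a day of immersion, however, excess bacteria reduce success, possibly through stress or defence responses. Yield therefore rises, peaks early and falls, and at 1.0 it can be around a quarter of its maximum.

Take 0.4 as the starting target. Dilution conserves cells, which gives:

Stock volume = 80 mL × 0.4 ÷ 1.6 = 20 mL.

Add 60 mL of 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Immerse for one day without vacuum or wounding, then sow.

Watermelon's exact peak is not established. Locate it first with small replicate PDS batches at 0.2, 0.4, 0.6, 0.8 and 1.0, each paired with an empty-vector control. Because yield says nothing about knockdown strength, measure the transporter transcript by RT-qPCR at grafting age.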